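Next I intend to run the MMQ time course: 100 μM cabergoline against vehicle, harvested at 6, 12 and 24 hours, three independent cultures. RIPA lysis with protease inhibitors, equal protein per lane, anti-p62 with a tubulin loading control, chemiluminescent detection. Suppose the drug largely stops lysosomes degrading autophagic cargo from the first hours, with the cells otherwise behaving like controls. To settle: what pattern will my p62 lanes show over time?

Let's start with the balance: p62 is made continuously and destroyed along with autophagic cargo. If we largely stop destruction while synthesis continues, it accumulates. Its half-life is typically hours, so the build-up should be gradual.

Now, do we recover p62 equally from both samples? Accumulating p62 can form aggregates that pellet when we clear a RIPA lysate, so treated cells could lose more than controls, and tubulin would not correct that. But to erase the rise, nearly all the extra p62 would have to be insoluble. RIPA dissolves autophagic vesicle membranes and ordinarily recovers plenty of the p62 retained after a lysosomal block, so we are more likely to underestimate the increase than lose it.

Could our denominator move? With cells otherwise behaving like controls, tubulin per microgram of protein should hold steady, and vehicle harvested at each time accounts for culture ageing.

So we expect p62 to strengthen progressively with cabergoline: slightly to moderately above vehicle at 6 hours, clearly higher at 12, and highest or levelling off at 24. Vehicle lanes should stay roughly flat, with even tubulin throughout. We should keep exposures unsaturated so the later bands remain distinguishable.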